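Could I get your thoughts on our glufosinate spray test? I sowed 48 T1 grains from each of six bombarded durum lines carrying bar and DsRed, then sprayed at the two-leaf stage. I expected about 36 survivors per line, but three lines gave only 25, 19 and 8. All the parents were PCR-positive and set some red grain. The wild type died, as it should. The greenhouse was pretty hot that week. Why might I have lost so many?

Probably fewer seedlings inherited an active bar gene than you expected, since all three counts are too low for chance.

1. Chimeric parents or poor pollen transmission are likeliest. Both 25 and 19 fit 1:1, while 8 suggests chimerism, which disappears next generation.
2. Silencing of bar is common after bombardment, so favour low-copy lines. Red grain doesn't exclude this, as an insert active in endosperm may be silent in the seedling.
3. Heat can increase glufosinate injury and kill weak expressers.

Count red grain in each line's remaining seed, then sow red and dark separately with wild type. Check the seedlings for DsRed, save leaf samples and spray at the same rate at 20 to 22 °C.

If red grain is scarce but its seedlings survive, suspect transmission. Normal ratios and survival implicate heat. If bar PCR-positive plants still die, suspect silencing or a damaged cassette. Keep your survivors and check T2 segregation.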